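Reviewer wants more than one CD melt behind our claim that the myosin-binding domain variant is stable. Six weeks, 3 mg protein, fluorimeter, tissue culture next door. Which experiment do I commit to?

Commit to equilibrium urea denaturation of variant and wild type on the fluorimeter. It gives a free energy of unfolding using a different probe and perturbation from your CD melt.

1. In week one, compare spectra in buffer and 8 M urea to confirm a useful signal change, exciting at 295 nm for tryptophan. Check that dilution restores the native spectrum and find the equilibration time.

2. In weeks two and three, run three independent titrations of each protein at 25°C, with about 24 points in fresh urea. At 0.05 mg/ml and 150 µl per point, that costs roughly 0.55 mg each.

3. In week four, fit the curves and report midpoints, m-values and the stability difference with confidence intervals. That leaves two weeks for repeats and writing.

Use guanidinium chloride if unfolding is incomplete, or follow the titration by CD if fluorescence barely changes. If refolding fails, compare the proteins by limited proteolysis instead.

If they match, claim stability in dilute buffer, since cell-like crowding favours aggregation and may expose a hidden defect. If your domain is aggregation-prone, check by heating both proteins with and without 30% Ficoll 70 and comparing the remaining monomer on native gels.

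I'd only go next door if your claim concerns stability in cells, in which case a cycloheximide chase against wild type is the better experiment.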